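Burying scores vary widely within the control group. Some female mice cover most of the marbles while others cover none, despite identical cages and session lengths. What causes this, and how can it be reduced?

Much of this is probably real individual variation in digging. Marbles get covered as a side effect of digging, and scores ranging from none to most are common, particularly when conditions only weakly encourage it.

The first thing to tighten is the bedding. Use the same batch of fine wood chip, weighed to give 5 cm per cage and levelled, with 20 evenly spaced marbles. Next comes the animal's state, since a startled mouse may sit still throughout. Use tunnel handling, allow an hour of room acclimation, avoid cage change days, and test at a fixed time in dim, even light with nobody nearby. Scoring adds noise too, so count from photographs, blind, using a two thirds covered rule. Oestrous stage can contribute, but is usually a lower priority.

To separate these causes, plot existing scores by home cage, test position, order and handler. Clustering points to something you can fix. Then film a 30 minute retest a few days later. If the same mice score low, the difference is probably stable, and the video will show whether they freeze, explore without digging, or dig without covering marbles.

For stable differences, pretest everyone, balance groups on baseline and include it as a covariate. Avoid dropping nonburiers afterwards. If counts stay noisy, use time spent digging or a within-animal crossover design.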